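To detect whether bacteria deliver a protein into host cells, researchers fuse it to a reporter enzyme. Some proteins travel efficiently only with the reporter at one end, possibly because the other placement hides a signal or disturbs folding. Repeating the unfavorable design repeats the failure. Any result from a single labeling arrangement may partly reflect that arrangement.

Exercise

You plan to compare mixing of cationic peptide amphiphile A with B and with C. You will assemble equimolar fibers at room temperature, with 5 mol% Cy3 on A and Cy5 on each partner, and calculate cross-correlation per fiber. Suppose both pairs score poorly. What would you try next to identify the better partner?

Solution

Only one arrangement has been tried, and attachments can interfere with the contacts under study. Dye assignment corresponds to reporter placement, and low correlation to failed delivery. You might reject a good partner, although dyes could also inflate scores.

Interchanging Cy3 and Cy5 can alter the mean and distribution even with 5 mol% label remote from the β-sheet segment. Image both assignments for both pairs. One controlled positive can establish delivery, but here the higher score need not be truer. Therefore rank unlabeled pairs using two agreeing signs of mixing: circular dichroism that deviates from the composition-weighted pure signals, and convergence of the two monomers' hydrogen/deuterium exchange kinetics.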